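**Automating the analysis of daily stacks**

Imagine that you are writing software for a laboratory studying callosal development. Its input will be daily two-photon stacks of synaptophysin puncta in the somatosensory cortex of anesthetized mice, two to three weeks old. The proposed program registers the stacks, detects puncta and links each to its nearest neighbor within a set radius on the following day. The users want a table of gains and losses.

Nearest-neighbor linking assumes that a punctum stays put. Most do, but in these axons about a sixth of small puncta and a tenth of large ones move within five minutes, and intermittent travel could total tens of micrometers in an hour. Some also split or merge. A punctum that leaves the search radius enters the table twice, as a loss and as a gain, and a size filter does not remove all movers. The size of the resulting daily error is not known, so build validation first.

Ask for 30-minute movies at the youngest and oldest ages, with stacks 30 seconds apart and planes 1 µm apart. Give the linker only the first and last stacks, and display the full movie around each unlinked punctum. Where neighbors shift in unison or flicker, correct registration or detection and rerun. Gains and losses that trace to moves, splits or merges are false turnover. If this is negligible, repeat the validation across several hours.

Next, write a density routine. It should count an identical volume with fixed settings, initially accepting apparent diameters of 0.5–5 µm, and reject sessions with bone regrowth or changed mean punctum intensity. Compute D = count/volume, average in three-day bins, and output 100 × (D₂ − D₁)/D₁ between bins. Plot fields separately before pooling. Label the output as net change, since balanced formation and elimination cancel.

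Then add 3D tracking for the movies. Flag steps faster than 0.1 µm/s, after confirming that this threshold exceeds stationary jitter. Output the fraction moving in the first five minutes for puncta below and above about 2.5 µm, along with each mover's path length and net displacement divided by movie duration. Give separate splitting and merging rates as 100 × events/(puncta × minutes).

Make net density the default output, and enable the daily gain-and-loss table only when both validations pass.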